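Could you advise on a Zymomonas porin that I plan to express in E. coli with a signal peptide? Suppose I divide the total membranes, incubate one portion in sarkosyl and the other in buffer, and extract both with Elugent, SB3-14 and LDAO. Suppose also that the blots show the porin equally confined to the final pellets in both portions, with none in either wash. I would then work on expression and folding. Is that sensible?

Yes. Blaming folding is premature when the only membranes tested have been through sarkosyl. Campylobacter MOMP produced in E. coli, for example, stays insoluble after that treatment but extracts much better from untreated total membranes.

Your buffer portion would already cover that possibility. The porin would be just as insoluble without sarkosyl, and none would have escaped into the wash, so dropping the step would gain you nothing. Go ahead with weaker induction and a lower growth temperature, check signal peptide processing, and try another leader if export is poor.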